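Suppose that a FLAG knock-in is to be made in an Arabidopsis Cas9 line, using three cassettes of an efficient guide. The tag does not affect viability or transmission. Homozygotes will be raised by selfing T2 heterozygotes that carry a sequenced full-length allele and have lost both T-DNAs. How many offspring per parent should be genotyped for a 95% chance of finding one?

A harmful tag would distort segregation, but this one is neutral. The three cassettes do suggest a step driven beyond its best level, much as heavy induction leaves most of the fluorescent protein smURFP without pigment, probably by outpacing its supply. Extra cassettes of an efficient guide may add no cutting and can make precise founders severalfold scarcer, despite frequent junction positives. Reports are inconsistent, so anyone designing a construct should start with one cassette and check full-length yield.

That loss, however, acts only while the allele is being made. This calculation starts from parents that have inherited a verified allele, which segregates in the same way however rare its founder was.

Use the ordinary Mendelian expectation. One quarter of the offspring will be homozygous, so the chance of finding none among n is 0.75 raised to the power n. This first falls below 5% at eleven, so genotype eleven seedlings per parent.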